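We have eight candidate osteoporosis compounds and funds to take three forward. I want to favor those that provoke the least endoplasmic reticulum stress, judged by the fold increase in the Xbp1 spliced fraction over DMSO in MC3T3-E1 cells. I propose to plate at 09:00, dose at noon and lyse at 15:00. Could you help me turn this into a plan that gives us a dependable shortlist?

Plate a full day before dosing. MC3T3-E1 cells splice Xbp1 substantially just from being passaged, peaking around 6 hours after plating and settling to baseline by 24 hours. Your 15:00 harvest would put that peak into the DMSO value used for every ratio. Since the spliced fraction cannot exceed 1, a stressful compound could look mild and earn a place on your shortlist.

Seed every well on the same plastic at noon on Monday. Add compounds and DMSO at noon on Tuesday, lyse at 15:00, and choose your three from those fold increases.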